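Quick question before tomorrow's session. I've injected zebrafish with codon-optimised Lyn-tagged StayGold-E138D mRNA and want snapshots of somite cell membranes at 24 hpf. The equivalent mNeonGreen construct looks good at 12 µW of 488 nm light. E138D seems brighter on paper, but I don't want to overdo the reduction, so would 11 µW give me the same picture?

Try 24 µW. In embryos like yours, E138D delivers roughly half of mNeonGreen's signal, mBaoJin is also dimmer, and mStayGold merely ties. These proteins win on bleaching resistance, so expose your snapshots fully. Paper values come from purified protein and, even used cautiously, can leave your power twofold short.

My estimate rests on one microscope. To check it, co-inject each construct with Lyn-tagged mScarlet3 mRNA and measure background-subtracted green/red at identical settings. Staying below saturation, multiply 12 µW by mNeonGreen's mean ratio divided by E138D's.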